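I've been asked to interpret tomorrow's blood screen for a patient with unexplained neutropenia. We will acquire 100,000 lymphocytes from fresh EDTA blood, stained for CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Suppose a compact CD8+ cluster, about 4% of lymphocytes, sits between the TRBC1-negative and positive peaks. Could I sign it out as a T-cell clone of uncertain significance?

What would I actually have measured? These cells use one of two isoforms, and I am staining for only one. That arrangement relies on a clear yes or no. A halfway signal could be weak staining of one class or unexpected staining of the other. And if I draw a gate around cells of similar brightness, their uniformity is my own doing.

My cluster would have nothing to define it but that halfway signal. With TRBC1 alone, spurious dim subsets are common, including in people without T-cell malignancy, and nobody has established why. I could be attaching a clone to this patient's record, and inviting others to blame the neutropenia on it.

So dim TRBC1 is insufficient for that label, though it doesn't exclude a clone. I would give the percentage and write "indeterminate for clonality, possible staining artefact". Then I would request TRBC1 and TRBC2 in one tube, exclude γδ cells, gate on the other markers and collect at least 200 gated events. I'll call restriction only if one isoform exceeds 85%.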